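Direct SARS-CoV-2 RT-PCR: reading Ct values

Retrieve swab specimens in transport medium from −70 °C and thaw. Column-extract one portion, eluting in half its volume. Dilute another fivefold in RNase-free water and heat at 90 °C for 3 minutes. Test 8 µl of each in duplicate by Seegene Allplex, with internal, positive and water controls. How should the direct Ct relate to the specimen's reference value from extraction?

Let's first work out how much specimen reaches each well. The column concentrates it twofold, so 8 µl of eluate represents 16 µl of specimen at full recovery. The diluted portion supplies only 1.6 µl. That tenfold difference is about 3.3 cycles. Columns lose some RNA, and a rough recovery of 50 to 80% would narrow the gap by 0.3 to 1 cycle.

Now we follow the handling. Could freezing and thawing destroy the RNA? It keeps well at −70 °C, largely protected inside virions, and one thaw usually costs little. Both portions also share that thaw, so any loss shifts both values. We would need to lose half the template in the direct portion alone to add one cycle, which is unlikely if we process both promptly.

Next come the medium, water and heat. Ordinary transport medium brings salts, protein and often phenol red, but after dilution it makes up only about 6% of a 25 µl reaction, so we expect modest interference at most. A guanidine-based lysis medium would be unsuitable, but nothing here suggests one. Heating opens virions, exposing RNA to specimen RNases and to cleavage promoted by calcium and magnesium. However, the water dilutes those too, three minutes is brief, and short PCR targets tolerate some fragmentation. We should chill and test promptly afterwards. The internal control, added to the direct reactions as well, will flag substantial inhibition.

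We therefore expect the direct Ct to track the extracted value but run about three cycles later, roughly two to four in practice, mainly because we load less specimen. An extracted Ct of 25 should read near 28. Strong and moderate positives should agree, while specimens within about three cycles of the detection limit, typically in the mid-to-high thirties after extraction, may be missed.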